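A familiar strain or vector can have activities of its own that end up recorded as your result.

Proteins made in *E. coli*, for example, can emerge with phosphate attached, probably by the host's kinases. Someone testing another kinase on that material may count the old phosphate as new and report a reaction that never occurred.

Likewise, a common yeast plasmid includes a transfer RNA gene next to its marker. This reportedly reduces incorporation of a light-activated cross-linker, possibly by misreading its codon, so touching proteins appear separate. Both materials were presumed inert.

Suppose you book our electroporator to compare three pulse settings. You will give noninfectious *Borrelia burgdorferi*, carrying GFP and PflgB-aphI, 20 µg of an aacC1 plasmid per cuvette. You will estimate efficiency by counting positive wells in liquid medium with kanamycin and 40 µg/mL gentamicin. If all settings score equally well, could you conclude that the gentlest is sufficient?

Your cassette, like the yeast plasmid's marker, may bring more than its label says. Its effect resembles the old phosphate, creating positives before you do anything. Wells could report survival of the pulse, and you might adopt a setting that delivers almost no DNA.

PflgB-aphI can increase gentamicin's minimum inhibitory concentration about fourfold, from 20 to 80 µg/mL, allowing untransformed growth at 40. Weak modification of gentamicin by its enzyme is plausible but unproven. The yeast plasmid can be repaired, but here you can simply change the dose. Before booking, titrate your marked parent beside unmarked and aacC1 controls. Select with at least 80 µg/mL gentamicin and 200 µg/mL kanamycin. Include a no-DNA cuvette for each setting, cultured at the same density for the full period, and expect its wells to stay red before trusting any counts.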